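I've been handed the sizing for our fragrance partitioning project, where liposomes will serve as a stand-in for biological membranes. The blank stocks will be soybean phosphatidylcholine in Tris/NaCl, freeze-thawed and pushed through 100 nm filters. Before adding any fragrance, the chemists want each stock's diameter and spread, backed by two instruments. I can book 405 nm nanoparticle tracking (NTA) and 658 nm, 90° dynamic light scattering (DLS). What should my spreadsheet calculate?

Above all, I need to leave the NTA distribution weighted by number. My instinct is to apply thin-shell scattering weights, since DLS sees intensity. With extruded phosphatidylcholine, though, that gains little on the means and usually pulls the widths further apart. The converted relative variance typically lands some 40% under the DLS polydispersity index (PDI), so I could end up telling the chemists that a polydisperse stock is monodisperse. Their intended use changes nothing, because my blanks are just that kind of vesicle.

I'll begin with three one-minute DLS runs per stock, fitted by cumulants, followed by three half-minute videos. Short tracks go out because they inflate the spread. Iterative maximum likelihood matches PDI better than sizing each track separately, so I'll start with equal bin weights and keep updating until chi-squared between the observed and predicted mean squared displacement histograms moves by less than 1%.

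With fractions p at diameters d, my sheet will show m = Σpd next to the DLS diameter, and Σp(d − m)²/m² next to PDI.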